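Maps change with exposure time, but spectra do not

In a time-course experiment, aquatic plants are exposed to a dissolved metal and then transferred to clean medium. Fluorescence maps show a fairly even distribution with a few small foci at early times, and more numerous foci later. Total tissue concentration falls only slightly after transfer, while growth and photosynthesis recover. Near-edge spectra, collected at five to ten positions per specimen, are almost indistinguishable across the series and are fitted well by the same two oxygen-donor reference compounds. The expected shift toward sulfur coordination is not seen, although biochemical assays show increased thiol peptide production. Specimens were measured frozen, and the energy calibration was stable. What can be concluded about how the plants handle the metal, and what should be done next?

The metal at the measured positions is mainly oxygen-bound, but that cannot yet be extended to the whole plant. Recovery with little metal loss, together with more foci, suggests internal sequestration. The spectra do not exclude a role for thiols.

The likeliest problem is sampling. Five to ten positions cover very little tissue, and if chosen for brightness, they may repeatedly capture one kind of deposit while missing a dilute, sulfur-bound pool. Even points outside foci may give clean spectra only because they are moderately enriched, so their agreement with foci says little about dilute tissue. Alternatively, the metal may really move between oxygen-donor sites, such as cell walls and vacuolar organic acids, whose spectra look alike. Thiols could also carry it briefly or bind only a small share, since fits can miss components below roughly 10%.

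First, integrate the existing maps to estimate how much of the signal lies in foci, and how much in pixels fainter than any point you measured, allowing for thickness. Then collect bulk spectra from ground tissue, kept frozen throughout, at early exposure, late exposure and recovery, using at least three biological replicates and separating roots from shoots. Include a metal-glutathione or phytochelatin reference, and add it numerically to the spectra to estimate the detection limit. Extend into the EXAFS if concentration permits, because the longer bonds to sulfur are distinctive.

If sulfur appears in bulk, locate it by mapping at several diagnostic energies or sampling randomly within bright, intermediate and faint regions, counting longer or summing spectra in the faint ones. Compare quick successive scans to check for beam damage, which freezing only slows. If bulk and point spectra agree, predominantly oxygen-bound storage is well supported. A brief, cold calcium or EDTA wash of fresh plants will then help distinguish wall-bound from internal metal.

To test whether a small thiol pool matters, repeat the exposure with buthionine sulfoximine, which inhibits glutathione and hence phytochelatin synthesis, alongside an inhibitor-only control. Impaired recovery would implicate thiols even if they never dominate the spectra.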